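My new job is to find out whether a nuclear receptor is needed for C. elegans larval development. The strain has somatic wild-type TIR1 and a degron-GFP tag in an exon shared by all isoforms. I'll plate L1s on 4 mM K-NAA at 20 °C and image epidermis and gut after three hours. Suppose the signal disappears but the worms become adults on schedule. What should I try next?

Most people would ask about an untagged isoform, but the shared exon takes care of that.

What I wouldn't have varied is the chemical that sets off the removal. I'd be assuming that its alternative would do the same, because my indicator already looked as good as it could. Yet two treatments can both take an indicator to its floor and still have different effects on the organism. Once it's there, it can't rank them.

For me, that indicator is GFP, and the untried alternative is IAA. A strain can reach adulthood on K-NAA and largely arrest on IAA, even when K-NAA clears the signal just as fast. Perhaps the cells that get imaged aren't those responsible for arrest, but the cause isn't known. If I moved straight on to tagging related receptors, I could spend months explaining a redundancy that doesn't exist.

So the next experiment is the same strain on each auxin separately. IAA isn't reliably stronger, and I can't count on arrest, but I can't accept the negative without it. I'll pour 4 mM IAA from a 400 mM stock, with 1% ethanol plates as its control, alongside 4 mM K-NAA and plain plates. The TIR1-only parent goes on all four too. I'll score 100 or more synchronized animals per condition each day until day four, look at adult gonads, and recheck GFP in several tissues. If IAA alone gives reproducible arrest and the controls thrive, I'll call the receptor required.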